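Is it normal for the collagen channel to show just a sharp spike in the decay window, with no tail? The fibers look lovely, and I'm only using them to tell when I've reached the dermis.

Yes, that is exactly what it should look like. The collagen signal is second harmonic generation, an effectively instantaneous scattering process, so there is no excited state to decay and no tail. The width of the spike comes from your detector and timing electronics. Collagen does fluoresce weakly, but a narrow filter at half the excitation wavelength rejects nearly all of that.

For finding the dermis, just use the intensity image and ignore any lifetime the software assigns to that channel. The first fibers usually appear as small islands at the tips of the dermal papillae, with epidermal cells still around them, and merge into a continuous network a little deeper. Pick one of those as your depth reference and use it each time, since the junction undulates.

If you also fit lifetimes in another channel, a matching spike there over the fibers can mean some second harmonic light is getting through, so keep fibers out of your cell outlines. For navigation, you can carry on as you are.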